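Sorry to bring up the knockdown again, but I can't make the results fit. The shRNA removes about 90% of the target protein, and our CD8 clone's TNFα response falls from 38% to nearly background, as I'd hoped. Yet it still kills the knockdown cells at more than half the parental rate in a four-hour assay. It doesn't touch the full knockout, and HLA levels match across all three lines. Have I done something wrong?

Probably not, because this is what I'd expect from a sensitive clone. Killing can be triggered by just a few peptide-HLA complexes, whereas cytokine production needs more sustained stimulation. The remaining 10% of protein could easily fall between those thresholds. The spared knockout and matched HLA are good evidence that the killing is antigen-specific.

To confirm it, I'd do these in order:

1. Titrate peptide on the knockout in tenfold steps from 1 µM to 0.1 pM, measuring killing and TNFα under your usual conditions. A range with killing but little TNFα would reproduce your knockdown result.
2. Check whether the knockdown is uniform, by intracellular flow if your antibody allows. A few unsilenced cells would hardly explain that much killing, but could contribute, and sorting or subcloning would remove them.
3. Compare killing across ratios from about 10:1 to 0.3:1. If parental lysis is at its plateau, a single high ratio will understate the knockdown's effect.

Adding CD107a to the TNFα stain is a cheap extra, since you should see cells degranulating without making cytokine. Bear in mind too that presented peptide needn't fall in proportion to total protein.

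Use the knockout as your antigen-negative control, with re-expression if you need formal proof, and report the knockdown as antigen-low.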